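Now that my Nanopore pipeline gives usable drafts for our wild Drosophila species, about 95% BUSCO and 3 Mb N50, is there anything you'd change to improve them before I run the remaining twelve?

Those drafts are already good enough for most comparative work, so I'd keep the pipeline and try a few inexpensive checks on one species first. Good Drosophila assemblies often reach 98 to 99% BUSCO, so there may be a little to gain.

1. Look at the remaining 5% with compleasm and the Diptera set. Fragmented or frameshifted genes suggest consensus errors, while genes absent across related species may reflect divergence or real loss.

2. If you used fast or older basecalling, redo it with a super accuracy model, which is often the biggest improvement. For R9 reads, follow Medaka with one round of Illumina polishing, ideally from the same flies.

3. Check for retained haplotypes, which are common in wild material. Use purge_dups if the assembly is oversized or BUSCO duplication exceeds about 2 to 3%, and confirm that completeness holds.

4. If you have coverage to spare, assemble the longest 40 to 50×. With R10.4.1 reads, also try hifiasm in ONT mode, which may improve contiguity considerably. If you use wtdbg2 on noisy reads, try both ordinary (-p 0 -k 17) and homopolymer-compressed (-p 19 -k 0) k-mers, since the runs can break in different places. If they recover different BUSCO genes, try quickmerge before polishing, keeping the merge only if completeness and contiguity improve without extra duplication or false joins.

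5. Screen with BlobToolKit or FCS-GX, since gut bacteria, yeasts and Wolbachia won't show in your current metrics.

Add Hi-C only if you need chromosome-scale structure. Keep whichever changes clearly help, then freeze the versions and settings and run every species the same way, including the finished ones, so pipeline differences don't masquerade as biology.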